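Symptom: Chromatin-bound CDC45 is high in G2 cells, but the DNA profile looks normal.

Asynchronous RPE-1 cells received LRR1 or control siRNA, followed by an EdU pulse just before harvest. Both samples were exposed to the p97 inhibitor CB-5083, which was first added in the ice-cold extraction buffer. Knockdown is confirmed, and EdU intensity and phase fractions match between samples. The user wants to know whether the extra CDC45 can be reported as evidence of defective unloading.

The inhibitor first met these cells during extraction, so it cannot have altered their cycling. When living cells spend hours under p97 inhibition, all phases can stall together behind an unchanged DNA profile, and you need to label with EdU beforehand and follow the cohort's DNA content. Here there was no such exposure, and normal EdU intensity argues against stalled forks from the knockdown.

Proceed with the usual analysis. Gate EdU-negative 4N cells, compare CDC45 across biological replicates, and report the excess as support for defective unloading.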